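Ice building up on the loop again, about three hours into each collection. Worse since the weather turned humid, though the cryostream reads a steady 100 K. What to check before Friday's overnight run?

Most likely, humid room air is being drawn into the cold stream. The temperature is measured inside the coldhead, so it can read 100 K while the loop ices.

Check alignment and shielding first. Centre the nozzle on the crystal, about 5 to 8 mm away if collision limits allow, and set the dry shield flow to the manufacturer's value. Too much causes turbulence, while too little lets moisture in. Look for leaking tubing, and block draughts from fans or air conditioning.

Next, suspect the dry air unit, since tired desiccant often shows up in humid weather. Its dew point should be around −60 °C or lower. The quickest test is to run the shield on dry nitrogen. If the icing stops, service the dryer and use nitrogen on Friday, allowing for more than one cylinder overnight.

If the nozzle itself is iced, warm the system and dry it out. If ice starts on the pin, use less oil and avoid angles where the stream blows along it.

Run an empty loop for four or five hours by Thursday, with the enclosure shut and a dehumidifier on. Should it still ice, schedule a complete dataset in the first three hours and collect redundancy afterwards, so you can discard the later frames.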